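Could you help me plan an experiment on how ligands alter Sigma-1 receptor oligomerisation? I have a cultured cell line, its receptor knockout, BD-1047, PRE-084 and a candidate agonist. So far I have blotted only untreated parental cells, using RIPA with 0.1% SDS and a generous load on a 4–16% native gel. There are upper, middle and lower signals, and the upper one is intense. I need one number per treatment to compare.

Start by finding out which signals belong to the receptor. Your intense upper band is probably background, and counting it would exaggerate oligomers while flattening drug responses. This can happen even with an antibody that looks perfect on SDS-PAGE, because native samples display different epitopes.

1. Put parental and knockout lysates side by side on the native gel. Any region that survives the knockout is disqualified. Everything else depends on this step.
2. Load both at roughly 25 and 60 µg. Less protein reduces the upper background, while more reveals faint oligomers. Choose the heavy load only if the regions stay resolved, and never reject a band solely because it fades.
3. Incubate intact cells with vehicle or 2 µM BD-1047 for three hours. Look for signal leaving the lower region and accumulating in the middle.
4. When those controls agree, call the upper region non-specific, the middle oligomers (O) and the lower protomers (P), allowing that P may contain dimers.
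5. Use O/(O+P) as your number, with P/(O+P) as its complement. Take both intensities from one lane. A separate denaturing blot is a poor reference because the antibody may react differently there.
6. Test your candidate against the antagonist. In your buffer, untreated receptor is mostly protomer already, so an agonist alone may show nothing. Find a low BD-1047 dose that still stabilises oligomers, starting around 0.05 µM, then co-incubate with increasing candidate concentrations. Compare with antagonist alone, using PRE-084 as the positive control. An affinity near 100 nM may require a 100- to 1,000-fold excess.
7. Confirm agonism in a functional assay, particularly for lipids, which can disturb membranes at high doses.

This approach has been checked in few conditions, so repeat the knockout control whenever you change cells, antibody or detergent. Your fractions will reflect extracted material and cannot give stoichiometry or proportions in living cells.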